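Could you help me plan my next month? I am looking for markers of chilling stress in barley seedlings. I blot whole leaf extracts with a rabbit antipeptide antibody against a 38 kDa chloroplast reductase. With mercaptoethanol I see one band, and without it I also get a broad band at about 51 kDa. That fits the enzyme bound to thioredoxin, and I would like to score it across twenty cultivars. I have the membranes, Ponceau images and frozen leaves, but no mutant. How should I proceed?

First lay your antibody image over the Ponceau image, and see whether the broad band matches the Rubisco large subunit in position and shape. If it does, treat it as background for now. This very abundant protein can give more nonspecific signal when reductant is omitted, so vanishing with mercaptoethanol does not make a band yours. The mass is little help, since almost any protein of this size plus thioredoxin lands near Rubisco.

Next, run replicate unreduced lanes and probe them with preimmune serum, an unrelated rabbit antibody and secondary antibody alone. The same band in these controls points to background, although blank controls cannot clear your own antibody. Also deplete Rubisco from an aliquot, and see whether the band fades while the monomer stays.

Then compare the 38 kDa signal with and without reductant. A strong extra band with no monomer loss favors background, though different forms can transfer unequally.

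The effect has little documentation, and a real complex could comigrate, so let these checks decide. Screen the cultivars only once you have shown that the band contains your reductase.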